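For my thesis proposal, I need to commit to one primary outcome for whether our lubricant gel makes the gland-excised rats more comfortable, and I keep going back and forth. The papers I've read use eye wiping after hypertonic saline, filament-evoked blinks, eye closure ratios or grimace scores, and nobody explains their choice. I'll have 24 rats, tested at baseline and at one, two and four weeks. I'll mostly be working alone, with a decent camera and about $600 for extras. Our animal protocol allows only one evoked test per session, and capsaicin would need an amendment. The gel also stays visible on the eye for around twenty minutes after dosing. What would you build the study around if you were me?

I'd build it around the eye closure ratio. It reflects ongoing discomfort, which is what your gel should relieve, and it leaves your one evoked test free. Residual gel can dilute saline or cushion a filament, so either test could improve without the rat feeling better. Grimace scores tend to be less sensitive to mild, chronic pain, and capsaicin isn't worth the amendment.

Film before dosing and again at 30 minutes, once the gel can't reveal the treatment. Habituate the rats for two or three days, then record five minutes at eye level, at a consistent time of day. Divide lid gap by the distance between the canthi, averaging about ten frames at preset intervals and excluding blinks, grooming and sleep. Spend the money on a clear chamber, tripod, diffuse lighting and a hygrometer, and have a colleague rename the files so you can score blind.

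Assuming all 24 are available for surgery, I'd randomize twelve to gel and twelve to matched handling, with baseline showing the effect of excision. That only detects a large difference, about 1.2 standard deviations, so avoid a third group. Specify the postdose ratio at two weeks as primary, adjusted for baseline, and use the other visits for the time course.

For a secondary outcome, count wipes for 30 seconds after about 20 µL of 2.5 M saline, always after filming. Wiping would be the better primary if your question were hypersensitivity, as would filament blinks for mechanical sensitivity. Grimace can be scored from your existing videos.

Before committing, film a few excised rats to check that they squint measurably and that any relief outlasts the visible gel. If they barely squint, switch to wiping and acknowledge the barrier effect. If relief is brief, film earlier and use automated lid tracking to limit scorer bias.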